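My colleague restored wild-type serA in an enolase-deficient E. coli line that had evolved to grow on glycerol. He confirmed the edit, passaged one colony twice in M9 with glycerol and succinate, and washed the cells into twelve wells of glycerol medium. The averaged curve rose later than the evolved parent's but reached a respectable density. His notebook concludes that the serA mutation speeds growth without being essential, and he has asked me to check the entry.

Redo the experiment with xylose replacing glycerol in the preculture. The revertant keeps all its other adaptations, and many different serA changes can relieve feedback inhibition. Two passages with glycerol gave such mutants a chance to multiply, even though succinate let the whole population grow. Washing retains them, and all twelve wells drew on that one population.

Return to the earliest stock and streak it on glycerol-free plates. Grow about eight verified colonies separately in M9 with 40 mM succinate and, as a starting guess, 5 to 10 mM xylose. Treat the parent identically. Wash three times in carbon-free M9 at 6,000 × g for three minutes, then inoculate M9 with 20 mM glycerol at OD600 0.01. Include succinate-supplemented viability wells.

Read for at least five days and inspect every curve, since a mean conceals erratic escape. Sequence all of serA wherever revertants grow. If it is unchanged, retest isolates and sequence their genomes. Living revertants that stay flat while the parent grows would overturn the notebook's conclusion.

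Support for xylose comes from one background, and why it helps is unsettled, so run the old preculture medium alongside as a check.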